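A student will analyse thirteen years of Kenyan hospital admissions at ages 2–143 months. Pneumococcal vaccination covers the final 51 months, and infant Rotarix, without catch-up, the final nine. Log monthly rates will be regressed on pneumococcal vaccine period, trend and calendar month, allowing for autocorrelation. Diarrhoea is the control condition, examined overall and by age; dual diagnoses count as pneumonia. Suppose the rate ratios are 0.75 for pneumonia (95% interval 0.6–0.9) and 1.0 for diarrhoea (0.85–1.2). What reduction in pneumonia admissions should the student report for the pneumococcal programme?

The pneumonia rate ratio compares admissions during the pneumococcal vaccine period with those expected from the underlying trend and season. A ratio of 0.75 means 25% fewer admissions. Diarrhoea tests whether something broader, such as changing hospital access or admission practice, lowered admissions at the same time. Its ratio of 1.0 gives no sign of that. Dual diagnoses are counted as pneumonia throughout, so the two series do not share cases.

Could Rotarix have compromised this control by preventing diarrhoea? It overlaps only nine of the 51 months, and without catch-up, only infants would have been vaccinated by the end of the study. It also prevents only some rotavirus admissions, which are themselves only part of all diarrhoea admissions. Even a generous 20% fall in diarrhoea across all nine months would lower the ratio for the whole period by roughly 4%, and the likely effect is smaller because coverage builds gradually. That is well within the interval of 0.85–1.2, and far too little to conceal a rise that would alter the interpretation. The planned age breakdown also provides a comparison in older children who never received Rotarix. Moreover, the danger would be a fall in diarrhoea that falsely suggested confounding, and no fall was seen.

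The control therefore supports attributing the pneumonia decline to the programme, with the usual strength of a controlled observational time series, and the estimate needs no correction.

**The student should report an estimated 25% reduction in pneumonia admissions among children aged 2–143 months (95% interval 10–40%), with no detectable change in diarrhoea admissions.**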